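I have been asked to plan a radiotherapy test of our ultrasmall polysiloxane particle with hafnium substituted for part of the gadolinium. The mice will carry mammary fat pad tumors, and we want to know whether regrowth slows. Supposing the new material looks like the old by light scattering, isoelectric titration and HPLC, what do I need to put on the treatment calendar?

Regrowth data come from the radiation dose plus whatever enhancement the metal provides at that moment, so my result will depend on how the particle travels through the mouse. Our bench assays don't follow that. Bismuth-exchanged polysiloxane can look unchanged on all three while lingering in mouse blood and holding in subcutaneous tumors for a day instead of hours. With another metal and another tumor site, I have to treat the timing as unknown.

I'll give old and new particles intravenously at one mass dose, then take blood, tumor, neighboring tissue and major organs at 1, 4 and 24 hours and on day 7. That means three mice for every formulation and time, with uninjected animals as well. Weighed samples go through microwave digestion in 69% nitric acid, then ICP-MS for both metals.

Fast washout would put the beam at the tumor peak, initially 30 minutes. Retention would put it after blood clearance while the tumor is still loaded, initially 24 hours. I'll reserve both slots, run the tissue series first, and keep the slot that the hafnium curves support.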